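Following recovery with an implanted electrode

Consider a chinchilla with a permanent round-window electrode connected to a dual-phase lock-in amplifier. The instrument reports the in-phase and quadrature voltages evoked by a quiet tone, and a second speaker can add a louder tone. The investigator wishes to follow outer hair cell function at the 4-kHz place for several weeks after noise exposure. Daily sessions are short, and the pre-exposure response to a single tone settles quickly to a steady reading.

A hasty measurement with both tones near 4 kHz could make healthy cells appear unresponsive. Currents at the quiet probe's peak largely cancel before reaching any amplifier, so the portion removed by the louder suppressor is about 18 dB below the total.

Set the suppressor to 4 kHz at 55 dB SPL, and lock to a 1.9-kHz probe at 30 dB SPL. The affected currents now add nearly in phase, leaving a residual about 8 dB down. Calculate it as (X without − X with) + i(Y without − Y with), where X and Y are the two outputs. Assign it to the suppressor's 4-kHz place.

For a residual D dB down, average each condition 2 × 10^(D/10) times longer, assuming independent noise. The wider spacing cuts this factor from about 125 to 13. Require a baseline 6 dB above noise, estimated as half the difference between repeats. Check neighboring probe frequencies for steep phase slopes, which suggest neural contamination. These sizes are provisional, so verify them and their daily stability before exposure.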